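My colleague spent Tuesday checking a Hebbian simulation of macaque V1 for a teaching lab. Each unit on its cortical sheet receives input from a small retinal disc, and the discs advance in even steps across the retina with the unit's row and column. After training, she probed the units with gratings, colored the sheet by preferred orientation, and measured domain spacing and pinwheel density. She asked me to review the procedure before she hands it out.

Maps like hers arise when lateral interactions teach neighboring units similar preferences while their wiring holds their receptive fields in place. Coloring a sheet misleads when global retinotopy is missing, as in topographic ICA, where remote clusters can view the same spot. Clustering must then be tested at the fitted receptive-field centers. Her small input discs, however, progress evenly across the whole retina, so a domain on the sheet is also a domain in visual space. Her procedure is appropriate, and she can hand it out as written.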